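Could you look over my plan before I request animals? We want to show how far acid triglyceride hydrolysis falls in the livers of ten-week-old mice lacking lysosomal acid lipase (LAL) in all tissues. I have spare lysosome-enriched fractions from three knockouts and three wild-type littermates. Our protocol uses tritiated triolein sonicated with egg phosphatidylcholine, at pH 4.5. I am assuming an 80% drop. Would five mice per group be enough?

Add negatively charged phospholipids to your substrate, and pilot it before requesting mice. LAL works poorly on phosphatidylcholine (PC) alone, while other liver acid lipases remain active. Your knockouts could read about the same as wild types, however many you use.

Dry down lipids to give 300 µM triolein, 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Sonicate in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin. Incubate with an equal volume of sample containing 50 µg protein for one hour at 37 °C, keeping detergent constant.

Check enrichment in your spare fractions, then test both emulsions with vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Vehicle minus Lalistat estimates LAL activity and should be near zero in knockouts. Orlistat should remove most activity in either genotype.

Evidence for complete masking is thin, so let this pilot supply your genotype difference Δ and standard deviation. For 80% power, use about 16(SD/Δ)² + 1 mice per group. Save PC alone for studying the other lipases.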